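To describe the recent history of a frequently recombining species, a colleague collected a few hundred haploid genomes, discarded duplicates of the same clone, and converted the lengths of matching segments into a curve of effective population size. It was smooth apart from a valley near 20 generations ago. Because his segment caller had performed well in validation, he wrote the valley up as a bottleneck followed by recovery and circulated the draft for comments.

Accurate calls do not establish that conclusion. Discarding clones leaves siblings, and segments with a common ancestor less than 1.5 generations ago can be partly responsible for an IBDNe valley at this position. Although segments from g generations ago average 50/g cM, the cause need not lie near 2.5 cM. A longer cutoff would therefore sacrifice older estimates while retaining the siblings' segments.

The draft needs two additions. First, because other groups' experience is mixed, he should check the effect in a smooth simulated history matching his sample size, recombination rate and marker density. Using saved genealogies, he should remove true segments younger than 1.5 generations, plus overlapping calls in the same pair, and fit both sets before and after. This can fill in much of the valley.

Second, since real segment ages are unknown, he should score pairs by total shared length over map length and prune at several thresholds through the sibling range of 0.25 to 0.5. That unvalidated shortcut needs calibration in the simulation, as heavy pruning can inflate recent sizes. Without independent support, he should report the broad trend and flag the valley as possibly artificial.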